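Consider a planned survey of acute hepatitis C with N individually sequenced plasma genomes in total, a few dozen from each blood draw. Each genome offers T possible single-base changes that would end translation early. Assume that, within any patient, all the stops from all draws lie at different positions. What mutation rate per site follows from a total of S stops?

A genome acquires a stop either through a new copying error or by inheriting an earlier one. Inheritance can put one mutation into several sampled genomes, making S exceed the number of events. Those copies would necessarily share a position within a patient. Here no positions are shared, so S stops represent S events and nothing needs merging.

With a per-site rate μ divided equally among three substitutions, the expected count is NTμ/3. Set this equal to S, keep every stop, and use the usual estimate, μ = 3S/(NT).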